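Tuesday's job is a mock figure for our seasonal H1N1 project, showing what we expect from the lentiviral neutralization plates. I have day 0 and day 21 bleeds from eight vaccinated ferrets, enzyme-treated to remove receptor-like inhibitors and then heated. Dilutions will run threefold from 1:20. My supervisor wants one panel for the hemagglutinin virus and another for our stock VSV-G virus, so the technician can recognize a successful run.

The standard sketch makes VSV-G horizontal, but that promises something ferret serum may not deliver. It can neutralize VSV-G nonspecifically despite our treatments. A dip toward 1:20 could send the technician off to redo perfectly good preparations.

I'll request RdPro, the modified RD114 envelope, as our first-choice control and save the VSV-G default for mouse work. Support for this is slim, and I can't predict the depth of any dip, so the figure must wait for a pilot.

I'll take both bleeds from three animals through the entire series against both controls and the target, keeping our cells, backbone and treatment. Each background-subtracted reading gets expressed as a percentage of that virus's background-subtracted no-serum mean. A control qualifies if it sits around 100%, within no-serum scatter, and has no slope. Then I can draw the panels.

My caption will explain that a VSV-G dip leaves the titer valid when RdPro is level and day 0 serum spares the target. A fall in both controls calls for checking toxicity or general inhibition.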